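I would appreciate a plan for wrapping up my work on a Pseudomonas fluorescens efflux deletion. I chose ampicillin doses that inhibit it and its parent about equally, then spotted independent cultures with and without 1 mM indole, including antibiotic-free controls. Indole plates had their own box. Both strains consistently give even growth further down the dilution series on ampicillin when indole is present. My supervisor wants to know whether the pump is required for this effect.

The usual approach compares strains at the wild type's indole dose, and its flaw is that a mutant can look unprotected when its effective dose has merely moved. That matters when the mutant shows no benefit, in which case you would titrate both indole and antibiotic before claiming a requirement. Your deletion is already protected at 1 mM, so the ordinary comparison answers the question and no indole series is needed.

Finish with the plates you have. For each culture, convert countable spots to viable counts and divide the ampicillin count by the corresponding antibiotic-free count. Subtract log10 of that fraction without indole from log10 of the fraction with indole. Use detection limits for empty spots, and show the replicate values for both strains. Even growth across independent cultures argues against a few resistant colonies explaining the gain.

Then tell your supervisor that the pump is not strictly required for indole protection under these conditions. Leave open whether it contributes or affects the best dose, since those are separate questions.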